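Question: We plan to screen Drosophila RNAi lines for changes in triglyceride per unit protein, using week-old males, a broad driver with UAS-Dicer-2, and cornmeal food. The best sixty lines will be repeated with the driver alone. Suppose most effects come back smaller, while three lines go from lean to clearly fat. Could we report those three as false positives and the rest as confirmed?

Best answer: You would be finding hits with boosted silencing and confirming them without it, on a measure that can move either way. Boosting can change both how much gene product remains and which cells lose it. If mild and severe loss have opposite consequences, or two tissues pull against each other, a real effect can change sign.

Extra Dicer-2 is your booster, so the lean and fat results could both be true, and you would be discarding three real regulators.

In worms, an RNAi-enhanced strain isn't simply an amplified wild type: many hits weaken on transfer, but a few reverse strongly. The explanations are untested, and in flies this is only a suspicion, so check it. Raise both genotypes together, each with its own control, and test two-sided. If the confidence intervals fall on opposite sides of zero, and fresh crosses agree, report those lines separately as reversed. Then weaken the knockdown while keeping Dicer-2. Fat flies would point to depth. If they stay lean, compare fat-body and neuronal drivers, and consult a mutant before assigning the gene a direction.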